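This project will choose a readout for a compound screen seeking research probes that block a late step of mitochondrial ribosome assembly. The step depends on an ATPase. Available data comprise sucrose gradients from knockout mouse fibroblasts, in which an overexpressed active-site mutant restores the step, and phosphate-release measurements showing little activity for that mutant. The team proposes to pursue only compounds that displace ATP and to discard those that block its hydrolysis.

Both compound classes will be retained until the trigger is established. The mutant may split one ATP and keep the products, escaping the phosphate assay while still driving assembly. We will test this on particles under single-turnover conditions with alpha-labelled ATP, denaturing samples to include bound ADP. We will also compare maturation of stalled particles in buffer, ATP and non-hydrolysable AMP-PNP, using both proteins. Stimulation by AMP-PNP will favour a displacement screen. Failure could reflect poor ATP mimicry, in which case we will screen on assembly itself.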